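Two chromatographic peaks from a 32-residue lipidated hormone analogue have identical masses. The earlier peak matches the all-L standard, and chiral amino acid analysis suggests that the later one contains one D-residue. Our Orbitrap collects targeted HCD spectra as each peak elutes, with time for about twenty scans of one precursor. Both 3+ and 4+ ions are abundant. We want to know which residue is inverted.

Spend those scans on 4+, and compare its doubly charged y ions with the standard's. The reasoning starts from what inversion can change.

Fragment masses stay the same, so only cleavage yields can carry the position. Those yields depend on precursor charge. Fewer mobile protons might seem to favour 3+, yet it can give a full ladder without revealing the site. Nobody knows why, and the evidence covers one peptide on one instrument, so first check both charges with a known central epimer.

Signal rises and falls during elution, so absolute intensities must cancel out. At 20% normalised collision energy, calculate for each scan:

I = fragment intensity / sum of matched b and y intensities.

Subtracting the standard removes ordinary cleavage preferences:

ΔI = mean I(sample) − mean I(standard).

Use t-tests to find the strongest significant y²⁺ gain. Since y(n) contains the last n residues, that cleavage follows residue 32 − n. Enhancement falls about one or two bonds C-terminal to the inversion, so report roughly three residues covering 31 − n and 32 − n. A flat profile leaves inversion possible, especially near either end.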